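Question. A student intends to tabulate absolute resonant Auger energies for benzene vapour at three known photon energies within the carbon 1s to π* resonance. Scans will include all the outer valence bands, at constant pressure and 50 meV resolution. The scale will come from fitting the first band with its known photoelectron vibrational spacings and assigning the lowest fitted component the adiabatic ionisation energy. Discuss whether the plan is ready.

Model answer. The plan carries a model of a reference signal into conditions where that signal is generated differently. An intermediate step can suppress familiar components and introduce others, so a fit may converge while labelling them wrongly.

The intermediate here is core-excited benzene. Its nuclei move before decay, and excitation among equivalent carbons can lower the symmetry and activate extra modes. The lowest fitted component might therefore be vibrationally excited. All tabulated kinetic energies from that spectrum would then be too high by its vibrational energy. Whether benzene's origin actually becomes unidentifiable has to be checked.

The student should first calibrate a non-resonant spectrum, where the origin is suitable. Each isolated participator band should then be compared in shape with its direct counterpart, at matched resolution and all three photon energies. The reference should be the measurable band that changes least, regardless of which is best known. Its peak takes the binding energy of the same direct feature, and (hν − BE_ref) − KE_ref is added to each axis. If none is stable, a calibrant gas should be measured with identical analyser settings.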